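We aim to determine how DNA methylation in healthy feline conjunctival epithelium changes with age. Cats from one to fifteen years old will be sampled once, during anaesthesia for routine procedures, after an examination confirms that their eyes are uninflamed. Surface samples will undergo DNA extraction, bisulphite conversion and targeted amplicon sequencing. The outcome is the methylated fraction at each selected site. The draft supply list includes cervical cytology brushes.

Collect every sample with a small Copan FLOQSwab, and remove the cervical brushes from the supply list. Although the brush is stiffer, this swab yields roughly five to six times more amplifiable host DNA on average from healthy conjunctiva under anaesthesia in cats. The benefit is slight or missing in some individuals. Yield matters here because bisulphite treatment damages much of the input, and a methylated fraction based on few surviving molecules is imprecise however deeply it is sequenced.

1. Sample the lower conjunctiva with a fixed number of strokes and a fixed contact time at every age. Record the operator and the eye.
2. Store each swab dry at −20 °C.
3. Extract with the Maxwell 16 Buccal Swab LEV kit, eluting into 50 µL. Distribute ages evenly among batches.
4. Quantify host DNA by albumin qPCR against a feline DNA standard. Expect a spread of about seven cycles between cats, so measure every extract.
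5. Convert the same amount of DNA from each cat, within the conversion kit's recommended range. Flag extracts below the minimum, and report their number by age group.
6. Amplify and sequence the targets, including a control for complete conversion. At each site, divide methylated reads by total reads.
7. Model that fraction against age with beta-binomial regression, adjusting for sex and batch and controlling the false discovery rate across sites.

A different extraction could shrink or even reverse the swab's lead. If the laboratory must substitute its own kit, it will first randomise swab and brush to opposite eyes in 8 to 10 healthy cats, with matched strokes and timing, and compare albumin Ct within each cat. A clear winner that the cats tolerate will be adopted, and handling and welfare will decide an unclear result. With the Maxwell protocol specified above, enrolment will begin with flocked swabs for all ages.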